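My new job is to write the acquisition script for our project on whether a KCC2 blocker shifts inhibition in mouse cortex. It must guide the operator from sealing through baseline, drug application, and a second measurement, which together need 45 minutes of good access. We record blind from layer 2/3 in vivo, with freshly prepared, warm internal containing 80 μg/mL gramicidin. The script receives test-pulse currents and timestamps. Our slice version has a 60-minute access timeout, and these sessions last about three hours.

I should set the timeout to 10 minutes from gigaseal and prompt for a new pipette if series resistance (Rs) still exceeds 100 MΩ. With this preparation, workable patches have opened by about then, and the rest reportedly never get there. Under the inherited setting, two failures would eat two hours and leave barely enough time to attempt the drug experiment. Under mine, they take 20 minutes.

The script will deliver a −10 mV step every 30 seconds and compute Rs in MΩ as 10 / peak current in nA. It will average the estimates from the raw peak and an exponential extrapolated to step onset. A plateau beneath 100 MΩ will unlock the baseline. Slow improvement will not reset the clock, and a steep drop alone will not trigger a rupture warning.

Because the limit is a rule of thumb, I will save every Rs curve. Repeated timeouts will prompt a fresh batch of solution. If accepted cells tend to qualify at the last moment, we will watch a few rejects for longer and raise the limit only if they give usable data.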